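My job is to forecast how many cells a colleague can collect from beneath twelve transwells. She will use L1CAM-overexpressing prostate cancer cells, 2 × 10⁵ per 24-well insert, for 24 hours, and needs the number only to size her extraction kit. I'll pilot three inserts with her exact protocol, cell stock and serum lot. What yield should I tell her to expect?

Adhesive cells, a full membrane and a long wait catch my eye. A number shaped by several traits misleads when it's read as a measure of only one. Under these conditions, L1CAM cells can look less motile than controls despite moving better alone, probably because they detain each other on top. A motility comparison would call for fewer cells and an earlier stop.

However, that error needs an inference from count to motility, and we're making none. She wants the count itself. Any clumping that reduces her harvest will also reduce my pilot's, so it's already included. I'll leave the conditions alone and tell her to expect about four times my three-insert total, allowing for ordinary variation between runs.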